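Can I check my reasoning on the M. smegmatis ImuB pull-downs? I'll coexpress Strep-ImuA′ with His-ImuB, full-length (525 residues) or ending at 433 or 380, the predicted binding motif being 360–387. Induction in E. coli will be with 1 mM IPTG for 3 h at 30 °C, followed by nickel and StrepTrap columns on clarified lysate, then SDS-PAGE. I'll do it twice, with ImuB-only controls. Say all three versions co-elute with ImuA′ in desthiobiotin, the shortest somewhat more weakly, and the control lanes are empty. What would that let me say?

Your two columns select for the His tag and then the Strep tag, so ImuB should reach the desthiobiotin eluate only if it is associated with ImuA′. The obvious alternative is that ImuB sticks to StrepTrap by itself, but empty ImuB-only lanes dispose of that, provided each version was soluble and present in the material loaded.

The proteins could also be held together by nucleic acid or in small aggregates. That would have to survive clarification and two purifications and still yield clear bands of both partners. It is unlikely to be the main explanation if those two bands dominate in comparable amounts, although nuclease treatment and gel filtration would strengthen a claim of a discrete, direct complex.

The point needing most care is that the shortest construct ends inside your predicted motif. It keeps residues 360–380, or 21 of the 28, so continued binding fits the prediction perfectly well. Its weaker recovery could reflect lost contacts, but a modest difference could just as easily come from expression, solubility or losses during purification. Compare the soluble inputs and the ImuB-to-ImuA′ ratio in the eluates, remembering that a shorter protein takes up less stain per molecule.

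You could say that ImuA′ and ImuB form a complex that survives tandem purification without other mycobacterial proteins, and that ImuB residues 1–380 are sufficient for it. Residues 381–525, including the last seven of the predicted motif, are therefore not essential under these conditions. The weaker recovery suggests that 381–433 may help stabilise the complex, but is not an affinity measurement. Since all three constructs retain most of the motif, you haven't yet shown that it is required. A truncation ending just before 360, or substitutions within the motif, would test that.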